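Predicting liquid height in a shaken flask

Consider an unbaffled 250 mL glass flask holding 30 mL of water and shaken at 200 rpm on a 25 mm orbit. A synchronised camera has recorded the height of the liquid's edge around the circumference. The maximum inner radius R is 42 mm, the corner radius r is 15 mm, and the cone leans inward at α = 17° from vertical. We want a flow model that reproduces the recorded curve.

The most consequential decision is how the base joins the cone. A quarter-circle corner ends vertically, so a cone placed on it creates a kink. Static volume or paraboloid estimates make the submillimetre offset seem harmless. Yet the crest and tail can fall as much as 15 mm too low, probably because the kink disturbs liquid crossing it. Contact angle, surface tension and the unresolved water film matter little by comparison.

First, make the junction tangent. Carry the arc through 90° + α and begin the cone at height r(1 + sin α) and radius R − r(1 − cos α). Here the arc spans 107° and ends 19.4 mm high, at a radius of 41.3 mm.

Second, set up a volume-of-fluid solver with a rotating horizontal acceleration of (2πn)²d₀/2, where n is in revolutions per second and d₀ is orbit diameter. This gives about 5.5 m/s². Use k-ω SST with wall cells near 140 µm, since a laminar model can miss about half the power.

Third, plot the height where liquid fraction crosses 0.5 against angle from the centrifugal force, sampling about 0.05 to 1 mm from the wall. A nearly level trace is film, so move inward until the bulk outline stabilises.

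Fourth, judge the leading edge, crest and tail separately. Expect the crest to match or lie up to 3 mm low. Viscous liquids may show a leading edge about 15° late. The tail merges into film and is least certain, but a low tail with a shoulder at junction height implicates geometry.

Finally, compare integrated viscous plus turbulent dissipation with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here ρ is density, d = 2R, V is fill volume and Re = ρnd²/η, with viscosity η, all in SI units.

The procedure is validated for this flask size and orbit at 15–40 mL, 150–450 rpm and about 1–17 mPa·s, excluding baffles, non-wetting walls, shear-thinning liquids and out-of-phase motion. How the kink's effect varies is poorly known, so run both outlines if you need its size.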